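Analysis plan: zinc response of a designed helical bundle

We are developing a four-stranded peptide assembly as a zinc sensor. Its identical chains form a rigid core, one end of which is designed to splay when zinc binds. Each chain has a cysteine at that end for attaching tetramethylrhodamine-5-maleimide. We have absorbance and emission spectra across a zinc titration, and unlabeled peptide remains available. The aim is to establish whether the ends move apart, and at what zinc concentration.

The primary measure of separation will be fluorescence anisotropy. The stacked-dimer ratio, A520/A554, will serve only as a state marker, because a rigid core can prevent short-tethered dyes from lying face to face. Splaying could therefore increase stacking.

1. We will titrate assemblies carrying 0.05 and 0.5 dye per chain, so that labeled bundles hold mostly one dye or mostly several.
2. We will calculate r = (IVV − G·IVH)/(IVV + 2G·IVH), with G = IHV/IHH. The letters give the excitation and emission polarizer orientations.
3. Energy transfer between neighboring dyes (homo-FRET) lowers r. We will infer separation if heavily labeled bundles rise toward a nearly constant sparse value.
4. That inference will require steady mean lifetimes across labeling levels and zinc concentrations, since quenching can also raise r.
5. We will fit each readout to its own sigmoid, report the anisotropy midpoint and compare it with independently measured zinc binding. We will not calculate distances.

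Evidence for increased stacking on opening is limited, so independently verified compact and splayed states will set the band's direction.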